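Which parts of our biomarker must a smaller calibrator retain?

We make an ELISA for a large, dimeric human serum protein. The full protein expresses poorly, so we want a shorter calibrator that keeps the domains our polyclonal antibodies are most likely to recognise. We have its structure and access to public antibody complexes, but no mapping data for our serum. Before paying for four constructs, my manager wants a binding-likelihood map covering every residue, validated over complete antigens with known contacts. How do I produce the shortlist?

Your shortlist depends on the map, and the map depends heavily on keeping core residues in the reference counts. Much of the predictive power comes from recognising regions whose composition resembles surface more than interior. If you compare contacts only with accessible residues, you throw much of that away. Modelling exposure separately will not completely repair the damage to whole-antigen performance.

Start by grouping the public antigens into homology-based folds, keeping all tuning inside the training portion. Call residues within 4 Å of an antibody epitope, and put every other antigen residue in the background, with no accessibility filter or matching. Reduce the weight of redundant sequences, add pseudocounts, and obtain L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

Next, work on biological assemblies stripped of antibody. Give each residue the sum of L within Cα distance k, weighting a residue at distance d by 1 − 0.8d/k. Try radii from 4 to 28 Å. Something around 22 Å is likely to suit, and sequence smoothing is unnecessary.

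Then tune α in (1 − α) × sum + α × exposure. For exposure, try the negated number of neighbours in the side-chain-facing half-sphere first. Pick the measure that helps the blend most, even if it is weak alone. The gain will be small, roughly 0.01 AUC.

Validate the sum, exposure and blend on matching folds. Exclude an antigen's other known epitopes from the negatives, compute its AUC, average by family, and compare the methods family by family. A filtered table would have to win this test to earn a place.

Finally, score your intact dimer. Check strong patches, like confident false positives in validation, for omitted glycans, subunits or membrane. Favour constructs that preserve whole domains carrying the remaining patches, and confirm binding with your serum, since a good AUC partly just reflects finding surfaces. If you later rank only exposed sites, the background question is open, so compare both tables by surface-only AUC.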